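A blank PCR from cat faeces looks like proof of a parasite-free cat. However, a standard extraction kit can deliver inhibitors along with the DNA, hiding an infection. Washing the faeces with chloroform and methanol before extraction reduces the inhibition. Having been through a purification does not mean that a sample is fit for its detector.

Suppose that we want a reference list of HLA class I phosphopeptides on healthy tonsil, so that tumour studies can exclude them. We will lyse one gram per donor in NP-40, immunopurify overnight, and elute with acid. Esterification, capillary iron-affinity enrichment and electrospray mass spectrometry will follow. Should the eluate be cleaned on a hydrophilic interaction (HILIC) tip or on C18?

This list depends on trustworthy negatives from a crude source, and weak signals are the first to vanish when impurities reach a sensitive assay. C18 corresponds to the extraction kit, detergent and polymers to the faecal inhibitors, and ionization to amplification. Their carryover probably suppresses peptide ions. C18 has the separate fault of losing some hydrophilic peptides. Normal peptides could therefore miss the list and later be called tumour-specific.

Choose HILIC. Unlike the faecal wash, it comes after extraction. Dissolve the dried peptides in 10 µL of 200 mM ammonium formate, pH 3, add 90 µL acetonitrile, and load. Wash with the same mixture and elute twice with 100 µL of 50% acetonitrile/0.2% acetic acid. Its advantage for phosphopeptides is unconfirmed, so spike standards beforehand. Protect the capillary from DNA by lysing with 100 U/mL Benzonase and 2 mM MgCl₂, and esterify twice for only 15 minutes each.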